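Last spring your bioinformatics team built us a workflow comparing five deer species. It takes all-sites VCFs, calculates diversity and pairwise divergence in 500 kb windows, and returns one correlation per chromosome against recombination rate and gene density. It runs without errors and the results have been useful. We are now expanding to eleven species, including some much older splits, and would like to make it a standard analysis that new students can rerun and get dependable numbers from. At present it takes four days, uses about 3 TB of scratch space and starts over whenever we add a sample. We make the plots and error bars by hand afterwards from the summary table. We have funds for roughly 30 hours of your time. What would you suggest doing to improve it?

I'd spend the time on making the workflow incremental and its numbers verifiable, with error bars and plots produced automatically. Subject to a look at the run logs, I'd divide it like this:

1. Profile it and save a reference result (3 hours). Large intermediate VCFs are the likeliest cost, but we should confirm that first.
2. Restructure the processing (9 hours). We would store compact genotypes and a callable-site mask once per sample, process chromosomes in parallel and delete temporary files. With Snakemake or Nextflow caching, a new sample would update only comparisons involving its species. If your VCFs are jointly called, add samples in batches, since recalling can change existing genotypes.
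3. Check the older splits (7 hours). Distant species map less well to one reference, so we would report callable fractions and compare results on shared sites. We would also add a multiple-substitution correction and an outgroup-based rate comparison, because deep divergence increasingly reflects mutation rate rather than ancestral diversity. Deer chromosomes have many fusions and fissions, so we would flag regions where the recombination map may not transfer.
4. Automate the statistics and figures (6 hours). I'd use 1,000 bootstrap replicates, starting with 5 Mb blocks and checking that length against autocorrelation. Genome-wide estimates would steady the noisy chromosome values, and partial correlations would help separate recombination from gene density. Your 55 species pairs share branches, so they should be resampled together. Rapidly diverging chromosome ends can hide a negative interior relationship between divergence and recombination. That may not hold in deer, so we would plot covariance against split time for whole chromosomes and their middle halves, for you to check whether the signs agree.
5. Prepare it for students (5 hours). That means one sample sheet, fixed software versions and seeds, input checks, a short guide and a small test dataset with known answers, including missing data.

I'd consider it finished when a new student can reproduce your five-species results unaided. If you will add samples only once or twice a year, I'd accept a slower run and move hours from restructuring to validation. To start, please send the latest logs, the species tree and one VCF from your most distant species.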